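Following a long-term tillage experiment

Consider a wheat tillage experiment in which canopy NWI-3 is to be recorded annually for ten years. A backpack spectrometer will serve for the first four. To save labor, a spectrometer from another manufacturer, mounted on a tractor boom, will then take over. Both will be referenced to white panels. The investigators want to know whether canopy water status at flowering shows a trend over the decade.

Every value in such a record comes from canopy light that has been collected from a particular position, passed through particular optics and processed into reflectance. It can therefore carry a contribution from the setup, and a step at the changeover could resemble a trend.

In wheat, two Ocean Optics Jaz configurations differing in both mirrors and grating give correlated but offset NWI-3. This has been reported only in passing, and its cause is unsettled. It does not establish how a backpack and a boom system will compare, so they must be checked directly. White panels should not be assumed to make them agree.

1. Schedule an overlap before retiring the backpack instrument. This matters most, because the opportunity disappears with the old setup.
2. Read the same plots simultaneously with both systems, including wet and dry canopies. Give each the panel, height, field of view and processing used for its part of the record.
3. Calculate NWI-3 = (R970 − R880)/(R970 + R880) from each, and take d = boom − backpack for every plot.
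4. Plot d against the index and compare it with the smallest decade-long change of interest. Neither strong correlation nor tight replicates demonstrate agreement.
5. If d is systematic and matters, first try subtracting its mean from the boom values. If it changes with the index, fit backpack = a + b × boom and convert with that line.
6. Test the conversion on plots excluded from the fit, preferably from another day, and carry the remaining error into the trend's uncertainty. Do not presume that it holds in other seasons.
7. Repeat the check for any other index in the record.

Join the series directly if the differences are negligible, or on one scale if a correction is verified. If differences are large and erratic, or no overlap exists, analyze the two periods separately and report the change between them as confounded with the equipment.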